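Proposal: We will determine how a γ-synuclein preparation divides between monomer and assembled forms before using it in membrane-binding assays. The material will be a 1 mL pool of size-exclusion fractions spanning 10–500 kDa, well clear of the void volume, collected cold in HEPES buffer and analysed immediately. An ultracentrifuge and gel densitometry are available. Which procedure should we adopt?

Review: The usual choice, a sucrose gradient, names species by where they finish, and so merges any that finish together. In complete aggregation reactions, dense oligomers can share the 50% layer with fibrils and be counted as fibrillar. That is why fibrils are first pelleted from such samples in plain buffer, at 100,000g for 30 minutes, leaving the oligomers suspended.

The ambiguity requires that fibrils could be present. They weigh many megadaltons, so your fresh pool excludes them. Load it directly onto 10–50% sucrose and spin at 113,000g for 4 hours beside fresh monomer. Quantify every fraction, and report protein beyond the monomer zone as a minimum for oligomer, since the smallest assemblies can stay with the monomer.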